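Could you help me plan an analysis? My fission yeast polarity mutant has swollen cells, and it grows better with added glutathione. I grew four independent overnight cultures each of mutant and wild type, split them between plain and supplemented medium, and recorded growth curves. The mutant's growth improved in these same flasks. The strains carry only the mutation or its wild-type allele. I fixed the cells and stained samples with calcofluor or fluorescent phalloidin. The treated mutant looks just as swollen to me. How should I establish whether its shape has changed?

Compare the treated and untreated mutant directly, using the images you already have. That comparison can mislead when cells grow with Lifeact-GFP, which alters actin dynamics and can partly correct a mutant's shape before any treatment is given. Your strains carry no reporter, and your stains went on after fixation, so nothing used for imaging could have shaped the growing cells. You need no extra reporter controls.

1. Code the file names so that you score without knowing the treatment, and select septated cells by the same rule in every sample.

2. Measure width at the septum in the calcofluor images. Record septum curvature, septum number and staining intensity separately, because one may respond while the others do not.

3. Average the widths within each flask. Your independent replicates are the four starting cultures, however many cells you measure.

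4. Confirm that the untreated mutant is clearly wider than untreated wild type. This gap is the defect available for correction.

5. For each mutant culture, calculate rescue as untreated width minus treated width. Report the mean with a 95% confidence interval, which for four pairs is the mean ± 3.18 × SD/√4, where SD is the standard deviation of the differences. Repeat for wild type to see whether glutathione changes width generally.

6. Score the fraction of cells with polarized actin patches in the phalloidin images. Shape and patch distribution need not change together.

7. Set these measurements beside the growth curves. Since growth improved in the same flasks, you know that the supplement was active under the conditions you imaged.

If the interval is narrow around zero and the other features are unchanged, report that glutathione improves growth without measurable structural correction under these conditions. If the interval still includes a substantial part of the gap to wild type, add independent cultures before deciding.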